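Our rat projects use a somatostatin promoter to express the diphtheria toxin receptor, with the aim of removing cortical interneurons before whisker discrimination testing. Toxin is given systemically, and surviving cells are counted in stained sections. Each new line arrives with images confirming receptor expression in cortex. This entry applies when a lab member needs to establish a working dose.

A cortex-only count could suggest selective killing even though peripheral cells died first.

1. Choose organs from body-wide driver expression, because somatostatin also occurs in pancreas and gut.
2. Include vehicle and doses tenfold or more below the brain-effective dose. In Tmem119-Cre, Cx3cr1-LSL-DTR mice, lung interstitial macrophages are roughly that much more susceptible than microglia, but rats need their own titration.
3. Count cortical and peripheral populations together on days 1, 3 and 7, because replacement can conceal losses.
4. Call a dose selective only if those peripheral populations remain intact throughout.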